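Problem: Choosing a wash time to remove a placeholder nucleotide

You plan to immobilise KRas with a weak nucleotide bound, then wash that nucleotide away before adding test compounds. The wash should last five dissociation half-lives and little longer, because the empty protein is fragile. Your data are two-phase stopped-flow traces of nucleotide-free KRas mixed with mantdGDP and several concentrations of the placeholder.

Remedy: Do not read the half-life straight from the slower phase. Kinetic fits suggest that some empty KRas becomes able to bind only slowly. If that conversion lags behind replacement, your wash would be needlessly long.

Repeat the longest recording on the same batch without placeholder. If a numerical one-step binding fit leaves a late rise unexplained, add reversible conversion from non-binding protein to the two binding reactions. Refit everything simultaneously, including this recording, and wash for 5 × ln(2)/koff. If conversion and replacement overlap, confirm koff by chasing prebound placeholder with saturating probe.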